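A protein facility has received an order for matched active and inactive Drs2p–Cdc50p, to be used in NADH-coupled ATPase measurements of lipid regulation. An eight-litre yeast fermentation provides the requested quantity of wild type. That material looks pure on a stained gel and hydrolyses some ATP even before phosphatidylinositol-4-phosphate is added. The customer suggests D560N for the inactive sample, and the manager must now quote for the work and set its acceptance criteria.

**1. Should the manager simply quote for eight litres of D560N?**

No. The quote should include making E342Q and supplying it as the preferred control. Although exchanging aspartate for asparagine seems mild, D560N leaves yeast with very little of either subunit, and the purified yield falls accordingly. Weaker association with Cdc50p may contribute, but the cause is unproven. Scarcity also undermines the control, because a contaminant carried by the complex would vanish along with it.

E342Q alters the dephosphorylation motif of the actuator domain. It keeps Cdc50p, gives wild-type yields and lacks the specific ATPase activity. It should still accept phosphate from ATP, so D560N remains useful if the customer needs to exclude phosphoenzyme formation.

**2. How should the fermentation volume be set?**

Expect a large deficit for D560N, but measure it, because the evidence supplies no numerical factor. First grow small cultures of wild type and both mutants in parallel. Blot the same amount of total membrane protein from each for Drs2p and Cdc50p. If both are faint at this stage, a different resin or elution will not solve the problem.

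Next, purify each on a pilot scale. Load eluates from equal volumes of culture beside a dilution series of wild type, since loading equal Drs2p would disguise any loss. Calculate r as the mutant's complex per litre divided by the wild type's. The fermentation must be 8/r litres. If that is beyond practical capacity, use the other mutant.

**3. What must the delivered control demonstrate?**

Assay each preparation with and without phosphatidylinositol-4-phosphate, always including phosphatidylserine, and assign the difference to the complex. The unstimulated rate may come from a contaminant despite the clean gel. Compare that background per volume of similarly prepared eluate, because concentrating a scarce mutant could increase it about 1/r-fold.

Release the control when it has wild-type quantities of both subunits, a similar background and no lipid stimulation, and when the construct fails to complement a DRS2 deletion.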